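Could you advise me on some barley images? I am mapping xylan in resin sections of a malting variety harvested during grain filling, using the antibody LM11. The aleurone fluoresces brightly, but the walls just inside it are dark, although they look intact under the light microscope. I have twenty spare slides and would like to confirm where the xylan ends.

Most people would try arabinofuranosidase, but it leaves acetyl groups that can still block LM11. In oat, walls beneath the aleurone stay blank after this enzyme yet label strongly after alkali, probably through deacetylation. Barley needs its own check.

Swell sections in 2 M urea for 30 minutes and wash. Give adjacent sections buffer, arabinofuranosidase or NaOH, piloting 0.1 M for 30–60 minutes at room temperature. Wash to neutrality, label and image identically. Draw your boundary from the mildest alkali treatment at which labeling plateaus and sections stay intact.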